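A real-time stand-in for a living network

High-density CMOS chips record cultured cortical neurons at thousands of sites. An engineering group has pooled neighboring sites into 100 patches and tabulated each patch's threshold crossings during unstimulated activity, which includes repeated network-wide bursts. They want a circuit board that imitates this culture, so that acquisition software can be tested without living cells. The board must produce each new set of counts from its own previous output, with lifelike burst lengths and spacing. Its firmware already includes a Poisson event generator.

The board's random number generator is part of the model, and it deserves as much care as the couplings. Build a coupled generalized linear model as follows.

First, give each patch a drive H, equal to a bias plus filtered spikes from other patches, less adaptation. Convert it to a mean count through λ = λmax/(1 + exp(−H))^γ, leaving λmax and γ free. Exponential rate functions seldom give usable bursts.

Second, use adaptation in place of self-history. Each variable follows c ← c(1 − dt/τ) + S·dt/τ, where S is the count and dt the time step. Allow about five fitted time constants and gains, common to all patches.

Third, fit with a negative-binomial likelihood, holding its shape r near the mean count that divides rest from bursts. Try five times the median patch's average count, calculated after pooling.

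Fourth, let the model run unassisted and check burst length, size, spacing and patch recruitment order against the chip data. Accurate one-step prediction does not show that it can burst.

Fifth, and most important, put a gamma stage before the firmware's generator. Every patch needs its own new g from Gamma(shape r, scale 1/r) at every step. Poisson(gλ) then has precisely the required distribution.

Feeding λ straight to the generator looks as though it would cost only a few ignitions. However, the missing variance, λ²/r, is concentrated at high activity. A saturated network barely responds to upward fluctuations, but several empty steps can tip it back to rest. This noise therefore seems to terminate bursts, and a board without it should burst often and for too long. Training again under Poisson is a poor remedy, as it tends to lose the self-sustaining state and leave very little bursting.

This account rests on slender evidence and is untested with stimulation. If the gamma stage will not fit on the board, simulate both generators and put the measured discrepancy in the specification.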